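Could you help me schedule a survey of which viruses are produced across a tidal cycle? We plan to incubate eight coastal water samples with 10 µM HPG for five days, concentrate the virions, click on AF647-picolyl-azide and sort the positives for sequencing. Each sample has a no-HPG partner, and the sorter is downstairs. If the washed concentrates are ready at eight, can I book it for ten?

The booking depends on how bright your particles must be, and you are asking an instrument to recognise, one at a time, objects that it can barely see. Near a detection limit, incomplete labeling can remove an object from the results altogether, because its signal overlaps the noise.

A virion has room for very little dye. A ten o'clock slot allows only the customary half-hour click and the washes, which usually suits cells but can leave new virions below the gate. You could then mistake a poorly labeled sample for a stage of the tide with little viral production.

I would book late afternoon and start with a six-hour, oxygen-free reaction in very dilute dye. This can brighten particles and lower background while leaving DNA fit to amplify and sequence. Some waters manage with 30 minutes, but you don't yet know that yours will.

Bubble all buffers and reagents with argon. Make each reaction about 250 µL, with fresh cocktail giving 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM dye. Leave samples and controls in closed, nearly full tubes, dark and at room temperature, from nine until three. Then wash, counterstain with SYBR Gold, hold at 4 °C and sort within 12 hours.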